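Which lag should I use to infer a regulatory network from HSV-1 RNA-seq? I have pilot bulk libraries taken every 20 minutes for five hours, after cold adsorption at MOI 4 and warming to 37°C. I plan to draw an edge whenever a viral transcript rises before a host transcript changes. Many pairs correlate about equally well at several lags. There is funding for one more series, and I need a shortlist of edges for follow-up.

Each library sums cells that began viral expression at different times, with the middle half spread over roughly an hour. That smears transitions across several of your samples, so neighboring lags fit similarly. Choosing a lag cannot restore the lost resolution.

Spend the remaining series on a tighter infection. Above all, warm rapidly to 39°C and maintain it during every collection. Beforehand, adsorb at about MOI 20 for an hour at 4°C, rocking every 15 minutes, and give one cold PBS wash. Your present dose reaches about 98% of cells, but more virus brings the median cell closer to the first starters. An acid wash is unlikely to substitute, as much of the variability apparently follows nuclear entry.

Sequence 39°C mocks at matching times, or heat responses could become false edges. Before paying for libraries, compare single-cell onset of a native viral gene at both temperatures, because support largely comes from a heat-responsive reporter in Vero cells. Then shortlist edges whose lags reproduce across replicates, treating very short lags and late genes cautiously.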